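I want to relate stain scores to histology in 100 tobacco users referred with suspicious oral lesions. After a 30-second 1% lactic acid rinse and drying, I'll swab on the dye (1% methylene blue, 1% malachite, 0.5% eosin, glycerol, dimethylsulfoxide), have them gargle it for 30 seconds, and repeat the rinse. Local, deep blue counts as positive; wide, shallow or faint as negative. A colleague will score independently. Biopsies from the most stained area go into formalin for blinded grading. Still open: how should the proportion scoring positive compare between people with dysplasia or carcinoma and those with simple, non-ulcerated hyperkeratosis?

Vital blue staining was developed on squamous mucosa, including the mouth, chiefly with toluidine blue. It relies on abnormal epithelium being permeable and rich in nucleic acids that bind a cationic dye, while intact epithelium holds only surface dye that acid removes. Methylene blue is a closely related cationic dye, and these lesions have the required properties. Dysplasia and carcinoma offer crowded nuclei and a disordered barrier, whereas simple hyperkeratosis presents a largely anuclear, intact surface.

Normal mucosa could nevertheless retain dye, particularly on tongue papillae, plaque and gingival margins, and dimethylsulfoxide may increase penetration. To erase the difference, that retention would have to produce deep, local staining about as often in benign lesions as in neoplastic ones. This is unlikely, because most background is diffuse or faint and therefore scores negative. Ulcers, a major source of convincing false positives, are excluded from the comparison group.

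Conversely, thick keratin in tobacco users can shield underlying dysplasia. This probably will cause some false negatives, especially in mild dysplasia, but it would have to conceal most of the diseased group to remove the contrast. Carcinomas and severe dysplasias often have eroded or poorly keratinized areas that admit dye.

The proportion scoring positive should therefore be clearly higher with dysplasia or carcinoma. Most carcinomas and high-grade lesions should be positive, mild dysplasia less consistently so, and only a minority of simple hyperkeratoses. Unstained lesions still need biopsy at their most clinically suspicious point.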